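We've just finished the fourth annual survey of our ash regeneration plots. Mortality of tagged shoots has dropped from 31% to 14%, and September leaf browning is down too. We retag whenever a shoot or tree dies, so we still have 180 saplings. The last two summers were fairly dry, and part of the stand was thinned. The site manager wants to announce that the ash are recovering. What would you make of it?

I wouldn't announce recovery yet. Your figures could improve this much without the ash getting any healthier, for three reasons.

- Retagging is the biggest concern. Replacing dead shoots and trees with live ones gradually fills the sample with more tolerant survivors, while the constant 180 hides the losses. Tags may also have moved onto vigorous collar sprouts, which can show little browning or mortality even on dying trees. Analyse the original saplings separately, keeping the dead in the total.
- Dry summers tend to reduce spore production by the ash dieback fungus, and hot ones suppress symptoms, so both measures could rebound after a cool, wet year. Compare browning with that summer's heat and rainfall, and shoot deaths with the previous summer's.
- Thinning may have lowered humidity or removed the worst trees. Compare thinned and unthinned plots before and after the work.

Start by counting how many of the original 180 are alive with stable or improving crowns. Then compare years using only trees tagged throughout, separating out very vigorous shoots (more than about 20 leaves). If the improvement disappears, replacement probably explains it. If it persists in both thinned and unthinned plots, weather is the better bet.

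Next survey, retag on ordinary branch tips, record replacements as a separate cohort, photograph crowns and check for stem base lesions, which can kill trees with good foliage. I'd want crowns to hold up through a cool, wet summer and the following year before claiming recovery.

For now, the manager could say, "We are seeing less damage on the shoots we survey, and are monitoring whether this lasts."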